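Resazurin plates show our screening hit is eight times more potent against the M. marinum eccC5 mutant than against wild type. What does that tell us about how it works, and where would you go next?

Most likely the compound gets into the mutant more easily, which says little yet about its target. ESX-5 is normally essential in M. marinum, and viable eccC5 mutants typically have a more permeable outer membrane through PDIM loss or introduced MspA porin. That background alone could explain your shift. Alternatively, slower growth may exaggerate potency in resazurin, or, more interestingly, the compound may hit a pathway the mutant depends on. EccC5 itself is an unlikely target if the mutant lacks it.

First, check the strain's history and repeat twofold dilutions against wild type, mutant, complement and the true parent, with any MspA plasmid matched. Include rifampicin, vancomycin and a few unrelated antibiotics. Read each strain when its untreated control reaches comparable growth, confirm by OD or CFU, and include compound without cells to catch dye interference. Also compare inhibition zones in triplicate around discs of 200 µg ampicillin plus 25 µg clavulanic acid, which act in the periplasm and so probe the outer membrane.

If several antibiotics shift too, permeability is the likely answer, and ethidium bromide uptake or compound accumulation by LC-MS can support it. If the complement stays hypersensitive despite restored PE_PGRS secretion, suspect a background defect, check PDIM and sequence the strain. Normal PDIM won't clear it, since other defects may also cause leakiness. A shift that is specific to your hit and reversed by complementation would justify pursuing an ESX-5 link.

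For the target, I'd select resistant mutants at four to ten times the agar MIC and sequence several independent clones. The sensitive strain saves compound, but may yield uptake mutants. If none appear, try RNA-seq after brief exposure and test for membrane damage.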